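A method proven on one form of its target can report other forms as absent.

In hybrid fruit flies, a standard antibody recognises only one parent's version of the germ cell protein Vasa. Young germ cells can display just the other version, so occupied parts of the ovary look empty.

In scabies microscopy, readers trained to find whole mites, eggs and pellets can pass over severed legs and broken shells, calling an infested scraping negative. In both cases, the definition of a positive is narrower than the thing sought.

**Worked case.**

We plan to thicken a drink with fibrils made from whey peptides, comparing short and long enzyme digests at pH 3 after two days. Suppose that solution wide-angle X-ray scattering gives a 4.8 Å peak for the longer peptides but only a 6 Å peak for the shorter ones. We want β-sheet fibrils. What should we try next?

Here too, one marker covers several forms and could miss some. The absent reflection resembles the unstained cell, and the new peak may resemble the ignored shell. We might abandon a useful digest, though for whey this is only a suspicion.

Peptide β-sheet fibrils can lack the 4.8 Å reflection, and 6 Å may be a sheet-stacking distance despite lying below 8–12 Å. That peak alone proves nothing about sheets. Record infrared spectra of matched, trifluoroacetate-free samples in D₂O, and image by cryo-electron microscopy. A narrow 1620 cm⁻¹ band together with fibrils would justify keeping the shorter peptides.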